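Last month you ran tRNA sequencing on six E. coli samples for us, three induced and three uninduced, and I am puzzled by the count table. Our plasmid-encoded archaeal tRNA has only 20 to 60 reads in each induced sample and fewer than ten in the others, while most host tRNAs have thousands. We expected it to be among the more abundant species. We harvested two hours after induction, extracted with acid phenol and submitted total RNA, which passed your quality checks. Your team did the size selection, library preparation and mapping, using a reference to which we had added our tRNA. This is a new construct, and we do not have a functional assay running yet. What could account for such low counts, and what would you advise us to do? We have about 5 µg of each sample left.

My best guess is that the library undercounted your tRNA, although low expression or poor processing remains possible. Tight structure or base modifications can block reverse transcription and ligation. The rise on induction suggests it is being transcribed.

First, we should recheck the existing reads, which costs no RNA. Please send your plasmid map so we can verify the reference, including the anticodon and CCA end, and look for truncated, filtered or precursor reads. We should also check whether our size window excluded precursors. An operator downstream of your transcription start would add a 5' extension that RNase P may not remove.

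Next, run a northern with 1 to 2 µg per sample, alongside known amounts of an in vitro transcript. A strong mature band would implicate our workflow, and we should remake libraries with a more processive reverse transcriptase. Larger bands suggest poor processing, so change the flanking sequences. If the operator is transcribed, try a self-cleaving hammerhead ribozyme that cuts immediately before the tRNA's first nucleotide, then repeat the blot. Little signal suggests weak transcription or instability, so try a proven tRNA expression cassette.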